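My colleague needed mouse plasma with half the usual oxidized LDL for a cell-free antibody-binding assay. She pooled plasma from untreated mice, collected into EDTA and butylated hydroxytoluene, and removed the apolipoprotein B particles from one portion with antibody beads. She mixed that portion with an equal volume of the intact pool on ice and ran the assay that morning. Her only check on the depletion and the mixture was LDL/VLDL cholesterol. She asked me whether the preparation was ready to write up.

Her check is suitable. The time to distrust cholesterol is when LDL has been lowered inside a living animal, as with the secretion blocker 4-aminopyrazolopyrimidine. The animal goes on oxidizing what is left, and a doubling of oxidation per particle can cancel a halving of particle number. Oxidized LDL then has to be measured directly per volume of plasma.

Here, the lowering took place in a tube, in cold plasma containing a chelator and an antioxidant, and the material was used promptly. Both preparations contain particles from the same pool, with the same history of oxidation. Relative to intact plasma, LDL concentration is 0.5 and oxidation per unit is 1, so oxidized LDL is 0.5 × 1 = 0.5.

She should finish in the ordinary way. If LDL/VLDL cholesterol is near the blank in the stripped portion and near half the starting value in the mixture, she can accept the preparation. She can then compare binding at equal sample volumes and report the mixing ratio, additives and handling time.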